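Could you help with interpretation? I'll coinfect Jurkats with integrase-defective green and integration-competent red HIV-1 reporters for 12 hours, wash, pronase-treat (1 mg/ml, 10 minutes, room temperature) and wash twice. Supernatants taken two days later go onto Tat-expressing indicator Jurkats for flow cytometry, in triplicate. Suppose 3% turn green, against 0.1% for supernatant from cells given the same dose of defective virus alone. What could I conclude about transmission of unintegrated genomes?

Let's follow what could make an indicator cell green. The first candidate is leftover inoculum, since virions cling to cells and plastic, and Tat can drive expression even from unintegrated DNA. But we have washed, digested surface virus, washed twice more and left any survivors decaying at 37°C for two days. The defective-only culture had the same dose and handling, so its 0.1% covers carryover along with any weakly infectious progeny. The red virus would have to boost that carryover about thirtyfold, and we have no plausible mechanism for that.

Next we ask what else pronase does. It also clips cell-surface proteins, including CD4, and may stress the cells. By 12 hours, though, the virus that matters has entered, and surface proteins recover afterwards. Residual enzyme is heavily diluted by the washes, and any that remained would damage Env and lower our signal. Both arms share this treatment, so it cannot readily create the difference.

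Then we ask what the red virus supplies besides a label. It provides Tat, Rev and virion proteins, including working integrase, which is the rescue we want to test. Could that integrase also have integrated the green DNA in the original cells? Incoming integrase acts on the genome within its own core, so sharing between separately entering particles should be rare. Recombination could later give green genomes a good integrase gene, but that requires copackaging, so the green DNA must already have been transcribed.

We can therefore conclude that coinfection with an integrating virus allows genomes from unintegrated DNA to be packaged and transmitted, giving about thirty times the green infections seen without help. That figure combines increased production with improved infectivity, so it isn't a measure of packaging alone. To estimate the green share of infectious progeny, we would compare green and red counts from the same supernatant.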